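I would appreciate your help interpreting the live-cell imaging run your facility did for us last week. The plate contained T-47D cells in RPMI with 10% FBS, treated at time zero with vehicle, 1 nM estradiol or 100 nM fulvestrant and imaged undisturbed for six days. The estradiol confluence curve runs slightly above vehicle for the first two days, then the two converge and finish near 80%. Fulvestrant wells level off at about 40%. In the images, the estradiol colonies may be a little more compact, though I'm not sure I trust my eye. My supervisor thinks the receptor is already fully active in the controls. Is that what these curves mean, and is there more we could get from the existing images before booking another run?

Not necessarily. The fulvestrant curve supports receptor-dependent growth in the controls, but it doesn't prove that the receptor is fully active, and 10% FBS often leaves room for stimulation. An early lead that fades in unchanged medium also fits a buildup of secreted factors that promote growth and blunt the estradiol response. That is my first suspect, though these curves can't establish it. Confluence also measures area, so tighter estradiol colonies could hide extra cells, and crowding could bring the curves together.

There is more to get from the images. First, overlay the confluence masks at early, middle and late times to check that they follow the cell edges. Then compare slopes of log confluence for each well before and after day two, excluding settling and crowding. A steeper early estradiol slope suggests some room for stimulation, whereas a quick jump followed by parallel curves suggests spreading. To test compactness, count cells per colony area in blinded fields at matched confluence, if the boundaries are clear enough. More cells per area with estradiol would mean confluence is underestimating its effect.

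If you still have the plate in good condition or fixed, a Hoechst nuclear count is the quickest check. Add that endpoint to any further run, seed sparsely (about 1,000 cells per well in a 96-well plate) and compare unchanged wells with complete daily replacement of medium and treatment, each with its own vehicle. A sustained response with replacement would argue against saturation, though fulvestrant may inhibit less under those conditions. Include the same treatments after three days in phenol red-free RPMI with 5% charcoal-stripped serum. A clear estradiol response only there would support your supervisor's reading.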